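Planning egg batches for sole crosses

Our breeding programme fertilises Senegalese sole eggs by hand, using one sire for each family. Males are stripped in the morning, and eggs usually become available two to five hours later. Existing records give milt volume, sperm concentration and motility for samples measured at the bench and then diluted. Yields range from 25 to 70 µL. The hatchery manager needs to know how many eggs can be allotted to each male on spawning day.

The allowance depends on how many sperm can still swim when the eggs arrive, so begin by collecting directly into extender. Urine is practically unavoidable in sole milt and appears to activate sperm early. Milt diluted at the bench can fertilise well when fresh, but those undiluted minutes reduce motility and storage life. Base allowances on new samples.

1. Preload a 1 mL syringe with 100 µL of modified Leibovitz extender, four times the lowest expected yield. Note the reading and keep the liquid at the tip, so that dilution is immediate.
2. Massage the testes gently and repeatedly, then press along the ducts to bring milt to the pore.
3. Take each drop straight into the extender and mix gently. Accept drops containing urine, because sorting loses time and sperm. Include the first portion, which may be the most motile, though support for this is slight.
4. Calculate milt volume as final volume minus preload. Verify small totals by pipette, since syringe markings are coarse.
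5. Bring the extender to four times the milt volume for consistency. If it exceeds that, record total volume divided by milt volume.
6. Keep tubes over ice, then at 4°C. Use them early, because motility drops within six hours even so.
7. Test after collection and again just before fertilisation, since appearance is unreliable. Activate 1 µL in about 20 µL of seawater, read at 30 seconds in triplicate, and reject samples that barely move.
8. Multiply the remaining diluted volume by its sperm concentration and latest motile fraction. Divide by 1,600 motile sperm per viable egg. For example, 200 µL at 200,000 sperm per µL and 0.20 motile would cover 5,000 viable eggs.
9. Leave a margin and record each cross's fertilisation rate. The figure of 1,600 rests on limited evidence from fresh gametes, and preloading is known to improve motility, while its effect on fertility remains unconfirmed.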